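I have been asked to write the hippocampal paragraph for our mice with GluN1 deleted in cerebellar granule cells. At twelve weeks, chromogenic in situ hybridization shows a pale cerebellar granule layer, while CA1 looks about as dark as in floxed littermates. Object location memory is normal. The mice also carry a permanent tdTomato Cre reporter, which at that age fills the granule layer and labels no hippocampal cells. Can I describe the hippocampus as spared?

First I check whether Cre has ever been active in the hippocampus. Where it has, stained neurons can mask deleted neighbors, and roughly half the cells may lack NMDA currents despite normal behavior. That would call for scoring currents cell by cell. Our reporter, however, records past activity, works in the cerebellum, and leaves the hippocampus blank at the testing age. The ordinary reading stands, with no recordings needed. I will write that the hippocampus showed no detectable recombination and comparable GluN1 staining, and report the preserved task performance separately.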